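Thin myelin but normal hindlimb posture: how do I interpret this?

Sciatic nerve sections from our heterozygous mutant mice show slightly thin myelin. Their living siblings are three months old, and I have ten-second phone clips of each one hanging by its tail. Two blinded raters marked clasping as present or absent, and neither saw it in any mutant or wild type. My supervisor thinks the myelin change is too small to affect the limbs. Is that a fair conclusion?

Best answer: A quick yes-or-no clasping check is the standard approach, but it mainly catches severe disease. A slightly affected mouse may look just like a wild type for two minutes and then bring its legs together by degrees. Ten-second clips cannot show that.

Once your ethics approval covers it, record a single six-minute hang per mouse, without breaks, from a fixed support with the underside visible. End it early for distress. Ask your blinded raters for the angle between the hindlimbs during minutes 1–2 and 4–5, using landmarks and frames agreed beforehand. Compare per-mouse averages between genotypes, giving priority to minutes 4–5, and subtract early from late to show the change.

Most wild types should still be spread at the end, so inspect your setup and strain background if they aren't. The evidence for these windows is limited to one model and age, so look at a minute-by-minute plot as well. Late narrowing in the mutants would argue against your supervisor's reading, particularly if rotarod and nerve conduction agree.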